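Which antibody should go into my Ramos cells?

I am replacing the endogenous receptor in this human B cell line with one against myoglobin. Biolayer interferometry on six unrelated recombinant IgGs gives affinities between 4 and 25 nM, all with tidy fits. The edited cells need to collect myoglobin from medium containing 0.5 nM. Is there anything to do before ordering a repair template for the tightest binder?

Biosensor affinities describe the soluble protein, and the same antibodies can rank differently as B cell receptors, even against a monomer. Evidence is slim and comes from surface plasmon resonance, but interferometry also omits the membrane.

Express all six on receptor-negative Ramos cells, and gate on matching surface levels using a Fab. Titrate singly biotinylated myoglobin to saturation, subtract a nonbinder's signal, and divide by the plateau. Measure dissociation after adding excess unlabeled myoglobin. Order the clone with the highest occupancy at 0.5 nM, backed by slow dissociation, even if your biosensor disagrees.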